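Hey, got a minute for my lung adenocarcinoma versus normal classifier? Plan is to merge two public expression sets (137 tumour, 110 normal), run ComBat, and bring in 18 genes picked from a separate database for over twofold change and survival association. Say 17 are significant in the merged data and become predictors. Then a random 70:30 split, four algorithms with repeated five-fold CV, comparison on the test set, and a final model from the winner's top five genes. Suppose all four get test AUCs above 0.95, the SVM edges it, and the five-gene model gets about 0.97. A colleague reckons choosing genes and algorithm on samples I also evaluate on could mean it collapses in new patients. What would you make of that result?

It looks like tumour and normal lung are easy to separate, as you'd expect from their large expression differences. Your colleague's worry would matter if you had screened thousands of genes on these samples or picked one lucky model among many poor ones. But your genes came from a separate database, and the filter here removed just one of 18. All four algorithms exceeded 0.95, so choosing the winner buys very little, roughly a hundredth or two of AUC. I wouldn't claim the SVM is truly best, and 0.97 may be slightly generous. The discrimination is real, though, and those choices won't make it collapse in comparable tissue from new patients.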